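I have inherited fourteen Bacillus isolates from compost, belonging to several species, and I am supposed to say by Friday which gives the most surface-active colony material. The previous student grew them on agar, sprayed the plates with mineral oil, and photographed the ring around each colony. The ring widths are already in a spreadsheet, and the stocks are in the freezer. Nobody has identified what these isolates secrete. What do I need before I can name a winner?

Sorting that spreadsheet could crown the wrong isolate. Rings partly reflect travel across agar, so a surfactant that stays put gets underrated, however often I repeat the spraying. How often this changes rankings is unknown, so I will check all fourteen.

I will vortex each unsprayed colony in 500 µL of water for 10 seconds, put 20 µL on Parafilm, and measure the diameter after one minute beside water and 1% SDS. Wider drops mean more activity. My winner will come from the drops, and I will report rings separately as reach.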